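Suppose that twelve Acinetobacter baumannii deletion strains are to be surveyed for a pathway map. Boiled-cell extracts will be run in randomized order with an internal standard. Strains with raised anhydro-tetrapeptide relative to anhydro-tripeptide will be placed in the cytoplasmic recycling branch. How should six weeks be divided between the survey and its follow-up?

Instrument drift needs little extra time, because randomization and the standard already cover it.

The schedule does assume that a pool's composition reveals where it was altered. Yet any pool fed by demolition preserves features of the structure demolished. These fragments come from the wall, and a wall lacking periplasmic L,D-transpeptidase activity sheds tetrapeptide in place of tripeptide. Such strains would be mapped beside true cytoplasmic L,D-carboxypeptidase mutants, however often the survey was repeated.

Allow about two weeks for the survey, recording UDP-MurNAc-tetrapeptide in the same runs and freezing spare pellets. Accumulation of that precursor points to failed cytoplasmic trimming. Spend the other four on the hits. Digest their sacculi with muramidase to look for missing 3-3 links and tripeptide stems, which indicate lost transpeptidation. Meanwhile, delete ampG in each hit and the parent, then analyze cells and supernatant. Assign a strain to the cytoplasmic branch when the precursor accumulates and blocking import removes its anhydro-tetrapeptide difference.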